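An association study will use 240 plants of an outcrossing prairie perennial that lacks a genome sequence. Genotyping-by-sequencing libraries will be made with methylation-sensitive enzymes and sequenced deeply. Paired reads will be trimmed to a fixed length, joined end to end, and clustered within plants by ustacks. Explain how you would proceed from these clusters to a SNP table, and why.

Model answer: Between the clusters and the table lies a decision about which records represent the same thing. Such decisions can fail invisibly in two ways. Real matches may be discarded, so that common things appear rare, or versions of one thing may be kept apart, so that their differences are never examined.

Both apply here. The conventional merger, cstacks, can lose most shared tags, with deep ones especially at risk. Sequencing errors may make those loci seem repetitive, although this has not been established. Meanwhile, alleles retained as separate references make a heterozygote look like two homozygous loci. Either failure thins the markers, so real associations could be missed.

I would extract all consensus sequences, give each a unique name including its plant, and pool them in an artificial FASTQ file with constant high qualities. I would merge with ustacks, using `-m 1` because every record is a whole locus, and `-M 2 -N 4` for this variable material. Clusters with at least 120 distinct plants would be kept. They should contain nearly all the shared tags from a comparable cstacks run, which also measures any gain on the installed version.

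Next I would compare tags all-against-all with blastn and keep one from each group with at least 98% identity. Only then would I align trimmed reads with Bowtie 2 and call SNPs with GATK, requiring about eight reads per genotype and discarding SNPs flanking the junction.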